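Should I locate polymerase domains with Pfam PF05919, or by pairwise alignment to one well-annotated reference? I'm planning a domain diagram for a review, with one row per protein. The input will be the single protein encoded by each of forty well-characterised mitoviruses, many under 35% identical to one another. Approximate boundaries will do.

Best answer: With any borrowed profile, consider what else it has learned to match, because it inherits the whole contents of its alignment. This one has included reverse transcriptase relatives. In cellular proteomes it can pick those up and make them look viral, so people searching there need separate profiles for the two phylogenetic groups, keeping hits that prefer the RNA virus one.

That confusion requires reverse transcriptases among the proteins searched. Yours are all established mitovirus RNA polymerases, so there are none to pick up.

Use PF05919 as it comes. Profiles generally align divergent proteins better than a single reference does, and you can draw the diagram from HMMER's domain envelope coordinates.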